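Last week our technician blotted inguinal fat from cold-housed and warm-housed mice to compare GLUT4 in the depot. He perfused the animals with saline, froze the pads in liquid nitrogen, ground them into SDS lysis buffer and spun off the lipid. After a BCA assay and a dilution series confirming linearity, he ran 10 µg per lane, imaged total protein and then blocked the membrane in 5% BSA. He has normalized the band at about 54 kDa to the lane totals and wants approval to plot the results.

Dividing by total protein is the standard approach, and its weakness is that it counts any foreign protein in the lysate as sample. With fat, that matters when adipocytes are released by collagenase in a buffer containing BSA. Albumin stays with the cells through washing, takes up part of the nominal load and can bind antibody at 60–65 kDa, where it may pass for GLUT4. Cells destined for immediate lysis are therefore best isolated without it.

These pads went from the mouse into liquid nitrogen and then into lysis buffer. There was no isolation step in which to pick up BSA. The blocking solution does contain it, but it touched the membrane only after protein had been assayed, separated and imaged. It could neither inflate those measurements nor migrate as a band.

His normalization stands, and he has already established that the load is in the linear range. He should plot each mouse's background-subtracted GLUT4 signal divided by its lane total, and compare the housing groups as intended.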